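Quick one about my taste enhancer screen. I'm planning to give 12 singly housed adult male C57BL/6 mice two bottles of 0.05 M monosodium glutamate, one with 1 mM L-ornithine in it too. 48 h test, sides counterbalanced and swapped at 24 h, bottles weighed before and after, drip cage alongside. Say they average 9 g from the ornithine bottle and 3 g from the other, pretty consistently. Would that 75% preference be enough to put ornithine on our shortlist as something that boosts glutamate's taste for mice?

The main alternative to consider is that the mice simply like ornithine, since an attractive taste added on top of glutamate could also draw them to that bottle. To explain your result, though, 1 mM ornithine would have to be appealing enough to pull three quarters of their drinking away from an already palatable solution. Mice generally show clear preferences for palatable amino acids at tens of millimolar or more, and yours is only a fiftieth of the glutamate concentration. A two-bottle test can amplify small differences, so a contribution is possible, but it is unlikely to account for a consistent three-to-one split. If you use the hydrochloride, the extra 1 mM chloride is also minor against 50 mM of sodium salt.

The other possibility with a 48 h test is that they learn to prefer the bottle because of what happens after swallowing. Drinking 9 g delivers about 9 µmol of ornithine, or roughly 1.2 mg over two days. That is nutritionally trivial beside about 100 mg of MSG from the two bottles and more than a gram of protein from ordinary chow, so a post-ingestive reward is an unlikely driver. Your side swap and drip cage cover position habits and leakage, and 6 g a day is a plausible intake.

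So yes, a consistent 75% preference would be enough to shortlist ornithine. The likeliest reading is that it makes the MSG solution taste better to mice, and I would run the screen as planned. When you follow up the hits, 1 mM ornithine against water and a brief-access lick test would firm up the enhancement claim, but you don't need either to make this decision.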